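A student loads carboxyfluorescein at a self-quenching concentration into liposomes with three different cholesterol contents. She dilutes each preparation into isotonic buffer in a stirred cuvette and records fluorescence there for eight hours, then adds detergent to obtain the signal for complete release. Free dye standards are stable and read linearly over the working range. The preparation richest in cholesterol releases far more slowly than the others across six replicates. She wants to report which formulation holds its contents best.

Question 1. When can slow release from vesicles be a product of the apparatus?

This can happen when the released compound must cross a synthetic membrane before it is measured, as in a Franz cell. Vesicles may associate with that membrane differently according to their composition. Every formulation then needs testing on alternative membranes for rate, lag and retained compound.

Question 2. Does this student need such a comparison?

She does not, because she reads fluorescence directly in the suspension. Dye brightens as soon as it leaves a liposome and becomes diluted. No filter or dialysis sheet lies between release and detection, so none can be responsible for the slow curve.

Question 3. How should she analyze and report the data?

She should use the standard formula, percent release = 100(F − F0)/(Fmax − F0), where F is the current signal, F0 the initial signal and Fmax the dilution-corrected signal after detergent. With the replicate scatter shown, she can report that the cholesterol-rich liposomes retain this dye best in this buffer.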